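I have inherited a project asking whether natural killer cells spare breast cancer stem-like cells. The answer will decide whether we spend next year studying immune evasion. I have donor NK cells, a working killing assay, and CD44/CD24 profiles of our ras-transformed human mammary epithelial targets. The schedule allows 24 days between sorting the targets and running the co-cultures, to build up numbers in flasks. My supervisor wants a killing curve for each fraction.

Those curves mean something only if the targets are still distinct on day 24. Filling the flasks with mammosphere medium sounds protective, but its reputation comes from suspension culture, where it mostly selects against non-stem cells. Once attached, stem-like cells in it can make epithelial CD44-low/CD24-high descendants inside a fortnight, while the non-stem fraction dies off. Mixed targets could hide a real difference in killing, and dying comparators could create a false one.

So I will expand both on adherent plastic with serum, which can preserve their identities for around a month. My plan is as follows.

1. I will collect CD44-high/CD24-low and CD44-low/CD24-high cells at better than 99.5% purity.
2. Both will receive 1:1 DMEM:F12 with foetal calf serum (10%), EGF (10 ng/mL), insulin (10 µg/mL), hydrocortisone (0.5 µg/mL) and penicillin/streptomycin. I will omit puromycin (1 µg/mL) unless the targets carry resistance.
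3. Lacking an established schedule, I will let each culture's cell counts determine seeding and splitting.
4. I will run CD44/CD24 flow beside parental cells weekly and on the morning of co-culture. Stem-like targets must still look mesenchymal, express vimentin and lack cytokeratin 14. Epithelial patches or increasing CD24 will send me to check the medium before I re-sort.
5. I will put a separate aliquot through a seven-day sphere assay, using 5,000 cells per well in ultralow-attachment 96-well plates, then dissociate and replate. Stem-like cells should rebuild spheres, whereas non-stem cells should manage only tiny clumps.

Not every lab sees this stability, and its basis is one cell model, with no proof that serum is the responsible ingredient. With a year's work at stake, I will first compare survival, markers and appearance for both fractions over 14 days in each medium we might use. Only then will I commit the donor cells.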